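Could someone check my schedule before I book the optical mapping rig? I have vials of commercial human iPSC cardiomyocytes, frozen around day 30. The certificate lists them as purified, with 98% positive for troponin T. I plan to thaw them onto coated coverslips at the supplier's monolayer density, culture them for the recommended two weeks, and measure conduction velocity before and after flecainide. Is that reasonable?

Yes, go ahead and book it. Plating age is a concern when you dissociate an unpurified differentiation in which only about half the cells are cardiomyocytes. Past roughly day 20, those cultures can struggle to form an evenly conducting layer again, so they are best moved on days 12-18 and aged in place. Your certificate says your cells are purified. Commercial preparations like that are routinely plated at later ages and commonly form good sheets, so you have no reason to seek younger ones.

Follow the supplier's directions for thawing, coating and feeding, and calculate density from the viable cell count. After the two weeks, check that the layer is confluent and beats together. Take a paced baseline, for example at 60 and 100 bpm, and confirm that each stimulus sends a smooth wave across the coverslip.

Then add flecainide and repeat at the same rates and temperature, since its sodium channel block depends on rate. Run vehicle coverslips alongside to account for drift, and express each velocity relative to that coverslip's own baseline.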